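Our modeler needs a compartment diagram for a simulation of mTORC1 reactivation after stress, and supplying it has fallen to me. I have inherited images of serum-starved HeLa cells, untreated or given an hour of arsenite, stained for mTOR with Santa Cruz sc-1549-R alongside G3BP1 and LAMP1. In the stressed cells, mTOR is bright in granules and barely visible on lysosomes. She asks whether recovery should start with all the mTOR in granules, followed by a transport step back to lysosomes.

The usual move would be to read the starting state straight from the mTOR channel, but that assumes one antibody sees every pool. The sc-1549-R antibody reveals granule mTOR and can leave lysosomes looking vacant, even though Cell Signaling 7C10 still stains them after arsenite. I could end up giving her a transport step for protein that never left.

I need both antibodies before I draw anything.

1. I will grow matched coverslips for untreated cells, cells given 0.5 mM arsenite for an hour, and each recovery time, using paraformaldehyde and Triton throughout.
2. At every time, one coverslip will receive 7C10 with LAMP1 and another will receive sc-1549-R with G3BP1. These two rabbit antibodies must stay apart, although both markers can be included if their hosts permit. If our sc-1549-R has run out, I will screen other epitopes on stressed cells for a replacement.
3. I will stain an additional pair for Raptor. Her model concerns mTORC1, and Raptor can move to granules while mTOR stays on lysosomes. The two may need separate variables.
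4. I will calculate mean signal in each marker mask over mean signal in local cytoplasm, keeping a separate time course for each antibody.
5. I will check for lysosomal clusters beside the nucleus in most stressed cells, with granule signal lying outside them. Raptor-positive granules lacking mTOR would make me suspect the stain.
6. I will verify both antibodies by mTOR knockdown and confirm that RagA and RagB depletion spreads out the lysosomal signal. Support for the selectivity is only qualitative, and the granule signal could include cross-reactivity.

If the controls hold, she gets a diagram with mTOR in both places. She will have to leave the starting fractions unknown, because intensities from different antibodies share no common scale.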